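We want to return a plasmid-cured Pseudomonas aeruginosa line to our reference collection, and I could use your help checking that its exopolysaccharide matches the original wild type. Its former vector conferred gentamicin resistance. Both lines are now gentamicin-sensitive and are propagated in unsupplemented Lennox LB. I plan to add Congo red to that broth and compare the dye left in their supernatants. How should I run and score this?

Your plan is sound. The trouble with this readout arises when gentamicin is in the LB, where it precipitates Congo red and mimics binding, an effect reported from everyday lab work rather than formal testing. Your lines grow in unsupplemented broth, so there is no gentamicin to act on the dye, and the ordinary interpretation holds.

Start replicate cultures of both lines at equal density in Lennox LB with 40 µg/mL Congo red. Include the usual bacteria-free dye medium and a wild-type culture without dye. Leave everything unshaken at 37°C for 3 days. Break up the growth by vortexing and pipetting, centrifuge at 14,000 g for 5 minutes and measure each supernatant at 490 nm.

Take the dye-free reading away from each sample reading. Subtract the result from the bacteria-free reading, then express that difference as a percentage of the bacteria-free reading.

Go ahead with your present broth, and compare those percentages directly as the exopolysaccharide measure for the cured line and its ancestor.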